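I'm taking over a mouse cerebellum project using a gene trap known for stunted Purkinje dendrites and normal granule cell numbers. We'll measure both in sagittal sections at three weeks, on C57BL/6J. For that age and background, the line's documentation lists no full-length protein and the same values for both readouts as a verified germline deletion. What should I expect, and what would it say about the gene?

One cell type fails and another escapes, in a mutant that keeps its coding exons. That could reflect incomplete inactivation, much as irradiated soil can harbour enough survivors to produce colonies later. The Sema6a trap apparently spares OFF starburst cells through leftover function, disguising a shared requirement as a selective one.

For that explanation to work here, though, removing the gene outright would have to do more than trapping it. It doesn't, in exactly the cells, measurements, age and background that I'll use.

I expect stunted Purkinje dendrites and normal granule counts, and can take the latter to mean that the gene isn't needed for normal granule numbers at this age. I'll set up the usual heterozygote crosses with the trap.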